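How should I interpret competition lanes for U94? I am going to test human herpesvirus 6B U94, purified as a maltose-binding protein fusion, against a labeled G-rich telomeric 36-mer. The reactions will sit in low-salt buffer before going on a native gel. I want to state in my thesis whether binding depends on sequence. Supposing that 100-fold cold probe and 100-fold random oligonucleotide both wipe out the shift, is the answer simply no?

Expect both to wipe it out, but don't draw that conclusion. By surface plasmon resonance (SPR), this fusion binds both repeat strands, shows no detectable binding to a scrambled strand, and prefers the C-rich strand about 100-fold over the G-rich one you are labeling. Why the assays disagree is unresolved, as their buffers, timing and DNA presentation all differ.

The essential thing is to compare affinities across a full set of DNAs. SPR works for this, though it isn't proven better than a well-titrated gel.

1. Make the C-rich strand, the G-rich strand, their duplex and scrambled controls, matching length and composition.
2. Vary the number of repeats without changing length. A short single repeat binds poorly, and practical experience suggests three are enough for U94.
3. Load each biotinylated DNA to about 60 response units.
4. Using buffer with 0.1 M NaCl, inject a blank and doubling protein concentrations from 50 to 800 nM, with three minutes on and ten minutes off. Extend the range until it spans each dissociation constant, Kd.
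5. Fit level responses to R = Rmax × P/(Kd + P), with P the protein concentration. If they are still climbing, inject for longer or use a kinetic fit.
6. Test maltose-binding protein alone and, if available, a binding-site mutant.

To follow up a mismatch, return to the gel with subsaturating protein and each strand labeled in turn. Add identical or scrambled competitor over a 1- to 100-fold range, with and without 0.1 M NaCl. If scrambled DNA competes far less well, there is a preference, and one that needs salt is condition-dependent. Matching curves throughout suggest nonspecific binding under those conditions.

In your thesis, say that the gel shows DNA binding, and base any sequence claim on apparent Kd ratios, with lower bounds on Kd for undetectable binding.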